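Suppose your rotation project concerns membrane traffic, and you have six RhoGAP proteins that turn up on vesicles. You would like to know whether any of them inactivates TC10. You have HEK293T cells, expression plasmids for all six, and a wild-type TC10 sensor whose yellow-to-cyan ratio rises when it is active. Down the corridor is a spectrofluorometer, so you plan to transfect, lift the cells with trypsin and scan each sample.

Do that, and you may well report that none of the six works, even if several are excellent GAPs. On the dish, this overexpressed sensor reads about as high as a constitutively active mutant. After trypsinization it reads at baseline. The active ratio is roughly 80 percent above the inactive one, and you have spent nearly all of that range just by harvesting. Equal handling cannot recover it, and you should not trust chilling to save it.

So leave the cells where they grew. Seed them on a coated plate you can read through. Beside your candidates, put sensor alone, active and inactive mutant sensors, p50RhoGAP as a positive control, Rap1GAP1 as an unrelated control, and cells without sensor.

After about two days, rinse gently, fix in 3.7 percent formaldehyde for fifteen minutes, and wash with PBS. Use some live attached wells to confirm that fixing keeps the range. Read from underneath, under PBS, at several spots per well, exciting near 433 nanometers and collecting from 450 to 600. If the plate glows too much, use widefield ratio imaging. Subtract the blank and divide emission at 527 by emission at 475 to get R.

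Now ask where sensor alone sits. Calculate (R − R_inactive)/(R_active − R_inactive). Near one, it has room to fall. Near zero, or with a failed positive control, your negatives mean nothing. Only then compare candidates with sensor alone, over three or more independent transfections, ideally as both whole proteins and catalytic domains. Remember that a hit could act indirectly.

What if you wanted GEFs? Then trypsinize on purpose and watch for a rise. And because this behavior is established for only one sensor in one line, check any new system both attached and detached, with its mutants, before choosing.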